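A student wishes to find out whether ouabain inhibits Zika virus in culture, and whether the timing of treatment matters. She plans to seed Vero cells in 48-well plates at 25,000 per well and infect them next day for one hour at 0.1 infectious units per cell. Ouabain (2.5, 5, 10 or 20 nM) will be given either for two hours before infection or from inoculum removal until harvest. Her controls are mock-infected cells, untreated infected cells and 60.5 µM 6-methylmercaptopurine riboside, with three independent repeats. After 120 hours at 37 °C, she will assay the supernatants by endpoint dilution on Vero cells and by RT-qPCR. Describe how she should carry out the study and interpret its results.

I start with what else ouabain does to these cells. Vero cells have a sensitive primate sodium pump, so five days of exposure could reduce yield by harming them. However, 2.5 to 20 nM should inhibit it only partly, especially with the medium's potassium competing. A tenfold fall in yield would need substantial cell loss or metabolic depression, which I think unlikely across this range, though 20 nM deserves the closest look. Uninfected wells given each dose for 120 hours would show this through cell counts and viability.

Next I consider where the drug travels. Supernatant carries it into the titration, but a hundredfold dilution leaves at most 0.2 nM, so only nearly undiluted wells could be affected. RNA extraction removes it before PCR. Washing also releases pump-bound ouabain slowly, so a pretreatment effect could reflect lingering drug and would not establish an entry block.

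Finally, 120 hours allows several infection cycles. Controls may plateau while treated wells catch up, which could understate a modest delay, but sustained inhibition should remain visible.

I would have her run the study as planned under appropriate containment, adding those uninfected drug-treated wells. She should match solvent and washes across arms, remove the inoculum thoroughly, limit evaporation and freeze clarified supernatants in single-use aliquots. She should then express TCID50 per ml and RNA copies as log reductions against each schedule's untreated control, confirming that mock wells are negative and the riboside suppresses yield.

A dose-dependent fall in both readouts with healthy cells means ouabain inhibits Zika production in Vero cells. Infectivity may fall further than RNA, which also counts noninfectious material. I expect the stronger effect with treatment after infection. That would show that the schedule matters and fit action after entry, although the much longer exposure prevents her from identifying the step affected.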